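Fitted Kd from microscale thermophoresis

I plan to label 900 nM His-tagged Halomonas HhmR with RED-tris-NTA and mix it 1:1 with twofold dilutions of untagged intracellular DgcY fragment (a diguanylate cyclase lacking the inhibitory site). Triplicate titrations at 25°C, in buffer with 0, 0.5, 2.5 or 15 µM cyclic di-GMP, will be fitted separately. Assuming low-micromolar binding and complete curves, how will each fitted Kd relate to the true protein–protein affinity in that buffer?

The obvious reading is that each fitted Kd estimates the HhmR–DgcY affinity at that cyclic di-GMP concentration. Labelled HhmR ends up at 450 nM, so use the quadratic binding equation. A simple hyperbola would overestimate Kd by roughly 0.2 µM, which is noticeable only at the tight end of your range.

What could undo this is cyclic di-GMP producing a thermophoresis signal of its own by binding one of the proteins. To distort the Kd, however, that signal would have to vary along the DgcY dilution series independently of complex formation. Within each titration, both nucleotide and HhmR are constant. Nucleotide binding to HhmR could change the starting level or amplitude, but separate fits absorb those changes in their plateaus. DgcY is unlabelled, so nucleotide bound to free DgcY is invisible. It could matter by soaking up nucleotide at high protein concentrations, but the fragment lacks the inhibitory site that would be the likely means of doing so. If nucleotide binding strengthens or weakens the protein interaction, that is the real effect you want to measure.

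The straightforward reading therefore holds. Each fitted Kd should approximate the true effective affinity in its buffer, within experimental error, averaging over nucleotide-bound and free HhmR where occupancy is partial. A reproducible shift in Kd across the four conditions would indicate that cyclic di-GMP changes the affinity between the proteins.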